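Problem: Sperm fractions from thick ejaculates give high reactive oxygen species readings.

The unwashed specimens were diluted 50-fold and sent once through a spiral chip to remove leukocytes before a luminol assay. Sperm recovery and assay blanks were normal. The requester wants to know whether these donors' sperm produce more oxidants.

Exclude leukocytes first, because they can dominate this signal. Despite dilution, viscous semen can divert most leukocyte-sized particles into the sperm outlet without affecting sperm recovery. Residual gel is the suspected cause.

Process fresh material for about four passes, reloading the outer fraction and discarding the inner. Expect little cleanup from the opening one or two, which mainly condition the fluid. Track 10-µm beads in a separate aliquot until they refocus inward, and prewash if they never do. Support comes mainly from beads, so confirm depletion with a leukocyte stain before repeating the assay.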